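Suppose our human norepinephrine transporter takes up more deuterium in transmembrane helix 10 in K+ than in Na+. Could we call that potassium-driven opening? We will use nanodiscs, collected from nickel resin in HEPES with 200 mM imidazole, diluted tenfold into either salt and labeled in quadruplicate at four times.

Your two conditions share a remnant of the purification, so you would be comparing them only in its presence. Such a remnant can be silent in one state and active in another, producing a difference even at identical concentrations. If your 20 mM imidazole boosts exchange only in K+, you would describe an opening that potassium alone doesn't produce.

In the related serotonin transporter, in detergent, imidazole raises exchange in that very helix in K+, with little effect in Na+. This is unexplained, and may not extend to your protein or to nanodiscs, but it means you can't assume that matched carryover cancels.

Dialyze the discs into each salt and confirm ligand binding. Measure both with and without imidazole, added back at matched pH to reproduce the equilibration and labeling concentrations. Credit the ion swap only with an increase that remains without it. Until then, report the uptake change and residual imidazole, and leave the cause open.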